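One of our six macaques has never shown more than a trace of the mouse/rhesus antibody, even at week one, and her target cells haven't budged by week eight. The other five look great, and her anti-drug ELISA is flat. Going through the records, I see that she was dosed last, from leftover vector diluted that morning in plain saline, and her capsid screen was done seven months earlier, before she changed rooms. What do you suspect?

I suspect she had neutralizing antibodies to the capsid by dosing day. Seven months and a room change is ample opportunity for natural AAV exposure, and even low titers can block transduction, especially intravenously. Failure from week one with a flat anti-drug ELISA points to delivery, and that ELISA wouldn't detect capsid antibodies.

Underdosing comes second. Dilute vector in saline without surfactant sticks to tubes and syringes, and the last draw may have been short, though losing nearly everything would take substantial adsorption or a dilution error.

Run capsid neutralization on her serum from just before dosing, alongside her old screen and the other five's baselines. Post-dose samples won't settle it, since dosing itself causes seroconversion. Meanwhile, check the dilution arithmetic and injection record, and titer any retained diluted vector. If none remains, repeat the dilution and hold time in the same plasticware and measure recovery by PCR. If both investigations come up clean, vector genomes in a biopsy of the target tissue will separate failed delivery from failed expression.

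Either way, she is almost certainly seropositive now, so don't redose with that capsid. Use one she screens negative against, or give purified antibody, and report her separately. For the next cohort, rescreen within two weeks of dosing, bank day-zero serum, and dilute in formulation buffer with 0.001% poloxamer 188.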